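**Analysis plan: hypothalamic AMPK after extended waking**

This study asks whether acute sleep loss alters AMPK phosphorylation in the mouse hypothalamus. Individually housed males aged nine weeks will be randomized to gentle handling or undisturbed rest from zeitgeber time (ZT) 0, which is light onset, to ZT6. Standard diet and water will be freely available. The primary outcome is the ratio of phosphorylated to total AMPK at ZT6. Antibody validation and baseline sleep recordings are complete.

Mice deprived of sleep at these hours can lose approximately 5% of body mass despite unrestricted food, so a two-arm comparison could reflect energy status. Intake can be unaffected or more than double. Because reports conflict, both quantities will be checked locally first.

A pilot will record spillage-corrected intake and each animal's ZT6 mass relative to its mean from two baseline ZT6 weighings.

If intake increases, food will be matched or withheld in both arms. Mass will still be assessed, as greater intake does not exclude a deficit.

If mass declines, pair-feeding alone cannot equalize energy balance. An undisturbed arm will be fasted from ZT0 to ZT6, with sleep recorded and restriction calibrated to the same decline. Resources permitting, supplemented deprived mice and diet-matched sleepers will be added, and weight maintenance verified. Both controls remain unvalidated.

Tissue will be taken without refeeding. Deprived mice will be contrasted directly with each undisturbed arm. An effect present in both contrasts and retained under supplementation will be provisionally attributed to sleep loss. One reproduced by fasting will be reported as possibly metabolic. Corticosterone will be reported, and handling stress acknowledged as uncontrolled.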